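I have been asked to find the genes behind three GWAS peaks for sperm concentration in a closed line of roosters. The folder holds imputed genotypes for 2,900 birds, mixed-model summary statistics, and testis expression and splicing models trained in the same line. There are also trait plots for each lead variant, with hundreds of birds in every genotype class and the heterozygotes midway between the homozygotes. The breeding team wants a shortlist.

Male fertility in a closed population makes me think about recessive alleles. When only homozygotes suffer, dosage coding keeps about 2q/(1+q) of the chi-square signal at allele frequency q. I would then take the better of two recessive codings per variant into S-PrediXcan and colocalization, even with dosage-trained weights.

But these heterozygotes sit midway at all three peaks, with plenty of birds behind each mean. The loci act additively, so recessive coding would only discard signal. I will use the statistics I was given.

First I will align the effect alleles with the models. Then I will run S-PrediXcan on expression and splicing, computing Z = Σ w·z·σ(variant)/σ(prediction) from the dosage weights w, additive z-scores z and standard deviations σ. Genes and intron clusters each get their own Bonferroni correction.

Next comes coloc.abf, in windows sized to this line's linkage disequilibrium. Significant genes with PP.H4 above 0.8 make the shortlist. Before sending it, I will condition on each best colocalized variant and confirm that its peak disappears.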